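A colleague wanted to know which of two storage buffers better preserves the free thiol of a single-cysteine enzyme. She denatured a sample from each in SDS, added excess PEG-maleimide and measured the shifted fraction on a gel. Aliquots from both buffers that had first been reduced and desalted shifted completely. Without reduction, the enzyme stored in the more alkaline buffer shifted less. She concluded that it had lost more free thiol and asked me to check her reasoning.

Her reading is sound. Raw fractions mislead when exposed cysteines have different labelling ceilings in different samples. Stalled nascent chains can behave that way, which is why their compaction must be judged from where labelling falls relative to each construct's own plateau.

Here the protein is denatured and both reduced controls shift completely, so the ceiling is the same. She should calculate shifted/(shifted + unshifted) after background subtraction, compare replicates directly, and choose the buffer that leaves the larger fraction available for labelling.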